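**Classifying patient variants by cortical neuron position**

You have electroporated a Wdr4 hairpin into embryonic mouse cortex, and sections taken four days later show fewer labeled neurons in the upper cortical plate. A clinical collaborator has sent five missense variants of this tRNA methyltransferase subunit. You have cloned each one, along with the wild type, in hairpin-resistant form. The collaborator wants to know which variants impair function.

**First action.** Establish a wild-type rescue that includes METTL1, the partner of WDR4. Although the hairpin does not target METTL1, the endogenous supply may be too small to assemble with the added protein. Wild-type WDR4 alone could then fail, making every variant look defective and the hairpin look off-target.

**Procedure.**

1. Beside a non-targeting control, test the hairpin with empty vector, WDR4, METTL1, and both. Recovery only with both indicates a specific, partner-dependent defect.
2. Express METTL1 and the pair without knockdown to reveal overexpression effects.
3. With METTL1 present, find the lowest WDR4 dose that restores control positioning.
4. Substitute each variant at comparable protein levels, keeping METTL1 in the mixture. Compare each with the knockdown, the control, and the wild-type rescue.

**Before reporting.** Do not call a variant benign just because it rescues. Forced co-expression can conceal instability, so measure solubility and enzyme activity separately.

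**Caution.** Support for this design comes from a different complex. Step 1 will show whether WDR4 needs the extra partner in your neurons.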